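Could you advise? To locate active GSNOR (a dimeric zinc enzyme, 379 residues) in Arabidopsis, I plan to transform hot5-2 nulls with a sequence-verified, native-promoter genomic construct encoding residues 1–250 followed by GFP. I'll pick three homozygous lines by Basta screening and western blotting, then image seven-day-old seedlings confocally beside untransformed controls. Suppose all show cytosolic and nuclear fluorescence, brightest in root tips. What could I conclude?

Let's draw native GSNOR beside our fusion and see what differs. We might first worry about GFP interfering with folding, but a terminal tag is often tolerated, and that is the smaller change here. Our construct stops at residue 250 of 379, so a third of the enzyme is missing.

In this alcohol dehydrogenase fold, that cut runs through the coenzyme-binding domain, removes the main dimer contacts and discards the C-terminal part of the catalytic domain. Keeping the zinc ligands won't save it. We should expect an inactive, probably misfolded fragment, and the null background offers no intact subunit to partner it.

Could its location still stand in for the native enzyme's? The promoter is shared, but folding, turnover and size are not. GFP can fluoresce on a misfolded partner or after being cleaved off, and free GFP fills the cytosol and nucleus by default. Root tips also tend to look bright because their cells are densely cytoplasmic. Our untransformed seedlings only account for autofluorescence, while Basta and the western establish the transgene's presence and expression, not function.

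So we could conclude that the construct is expressed in those tissues, giving a rough guide to promoter activity, but not where active GSNOR resides, even if the patterns happen to coincide. These lines should remain mutant. We should rebuild with all 379 residues fused to GFP, confirm an intact band of roughly 70 kDa, and show restored GSNO-dependent NADH oxidation and rescue of the hot5-2 phenotype before interpreting the images.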